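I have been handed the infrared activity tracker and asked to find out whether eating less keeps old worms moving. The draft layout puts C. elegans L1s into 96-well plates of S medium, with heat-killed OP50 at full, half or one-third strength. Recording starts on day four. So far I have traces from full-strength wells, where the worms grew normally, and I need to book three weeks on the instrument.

The usual approach is to load the dilutions with the larvae and allow an extra day for slow growers, but that assumes they will grow up. Merely halving heat-killed food can send larvae into dauer arrest, whereas live bacteria may tolerate roughly thirtyfold dilution. My good traces show only that full strength is enough. I could spend three weeks recording resting dauers and calling them sluggish adults.

My question concerns aging, so restriction can wait. I will rear everything at full strength, holding heating, food storage and worm density constant. Then I will wash the young adults, distribute them among the three rations, and check their stage under the microscope before recording.

If we need restriction from hatching, the booking waits for a pilot. The evidence for a twofold margin is thin, so I would test our batch at 200, 100, 75, 50 and 25 percent beside matched live food, counting adults daily for a week. Only rations on which nearly all larvae mature would go into the tracker.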